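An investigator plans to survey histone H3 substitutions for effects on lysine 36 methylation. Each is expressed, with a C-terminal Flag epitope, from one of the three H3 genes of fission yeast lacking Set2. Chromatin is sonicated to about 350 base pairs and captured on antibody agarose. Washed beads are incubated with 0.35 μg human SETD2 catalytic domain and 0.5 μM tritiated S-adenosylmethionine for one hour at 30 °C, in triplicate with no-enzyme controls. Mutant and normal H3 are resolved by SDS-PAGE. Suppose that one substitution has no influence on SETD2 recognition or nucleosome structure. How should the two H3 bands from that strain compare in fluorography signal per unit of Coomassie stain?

Let's draw what sits on a bead: fragments of about one or two nucleosomes, containing tagged mutant H3 alongside untagged normal H3. Without Set2, both start unmethylated at K36. They share the same enzyme and SAM, so even if the 0.5 μM label runs low, both are affected together. Capture enriches the tagged form, but dividing by Coomassie accounts for that.

Could Flag itself make a poorer substrate? Only the mutant carries it, so any effect would not cancel. However, it sits at the C terminus, about a hundred residues from K36, while SETD2 engages the N-terminal tail and the region where DNA leaves the nucleosome. Any hindrance from bead tethering should be largely shared by untagged H3 on the same fragment. The extra residues might alter staining by roughly several percent, far short of mimicking a severalfold defect.

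We therefore expect the two bands to give about the same fluorography signal per unit of Coomassie, a ratio near one, even if their raw intensities differ. The no-enzyme lanes should be blank. With both measurements in their linear range, a tagged wild-type strain would provide a convenient check on any small offset.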